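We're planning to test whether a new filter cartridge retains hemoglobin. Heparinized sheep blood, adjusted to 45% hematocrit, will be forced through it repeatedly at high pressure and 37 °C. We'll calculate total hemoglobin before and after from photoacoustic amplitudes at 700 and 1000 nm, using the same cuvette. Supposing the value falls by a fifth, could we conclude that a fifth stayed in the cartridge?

Your treatment could do two things: remove the absorber, or break open the particles that carry it. A signal from a dense, cloudy suspension need not distinguish these. Breaking particles reduces scattering, which may shorten light paths and weaken heating near the surface, although that explanation is unsettled.

Here the carriers are red cells, and forcing them through a filter may rupture them. In concentrated human blood, lysing about a fifth of the cells removes about a fifth of the apparent hemoglobin. Sheep cells are smaller, so I wouldn't assume the same slope, but I would suspect the same direction. You might report retention by a cartridge that retains nothing and damages cells instead.

Near-infrared photoacoustic amplitude can fall while total hemoglobin is conserved, because the estimate tends to track intact-cell hematocrit. Settle retention with a chemical hemoglobin assay on well-mixed, unspun samples from before and after, multiplying each concentration by its volume. Spin separate portions for hematocrit and free hemoglobin. To learn what your instrument does, mix the starting blood with its own clarified lysate to represent 0, 10, 20 and 30% lysis, confirming equal totals. If that series declines and the circuit's hemoglobin balances, the drop points to lysis.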